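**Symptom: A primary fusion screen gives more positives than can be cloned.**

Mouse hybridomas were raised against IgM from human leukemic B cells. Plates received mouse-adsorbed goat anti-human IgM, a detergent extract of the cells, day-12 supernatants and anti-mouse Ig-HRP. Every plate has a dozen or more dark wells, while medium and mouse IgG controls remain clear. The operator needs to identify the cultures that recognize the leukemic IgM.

**Likely cause:** The goat antibody may be binding mouse IgM directly. Adsorbents made from mouse Ig contain mainly IgG and probably leave behind antibodies against shared μ epitopes. Potentially every IgM-secreting culture then scores positive. Medium and IgG controls miss this, and adsorbing the conjugate on human IgM cannot stop it.

**Remedy:** The decisive change is the second detector in step 2.

1. Keep both antisera cross-adsorbed. Run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without extract, and include blocked wells with no coat. An IgM signal that requires the coat but no extract indicates cross-capture.
2. Screen duplicate plates with protein G-HRP, which detects IgG but neither mouse nor human IgM. **Use F(ab')2 capture antibody on these plates**, because intact goat IgG would bind protein G in every well. An Fcγ-specific anti-mouse conjugate should also serve if it passes the same controls.
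3. Continue the anti-mouse Ig plates, which are more sensitive across subclasses.
4. Isotype each hit and repeat it without extract. Advance cultures that depend on extract and are positive with both detectors. For those positive only with anti-mouse Ig, the isotype separates possible cross-captured IgM from weakly detected IgG.
5. If IgM antibodies are wanted, assay them on antigen coated straight onto the plate. The sandwich traps real binders and irrelevant IgM alike.

**Verification:** In the revised assay, irrelevant mouse IgM should fall to background while a known mouse IgG against human IgM remains positive. Check candidates on purified antigen and on IgM-positive and IgM-negative cells to exclude binding to co-captured proteins.

**Scope:** This advice rests on limited, qualitative experience and general immunochemistry, so repeat step 1 for each serum lot. It is unnecessary with directly coated antigen or a capture reagent shown not to bind mouse IgM.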